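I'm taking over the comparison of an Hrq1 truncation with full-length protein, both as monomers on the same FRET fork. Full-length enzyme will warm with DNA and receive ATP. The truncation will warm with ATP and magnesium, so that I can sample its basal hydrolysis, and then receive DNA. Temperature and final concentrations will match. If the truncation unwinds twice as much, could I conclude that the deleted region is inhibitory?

Laying the protocols side by side, I see that they end with the same ingredients but give the proteins different pasts. Matching final conditions doesn't guarantee matching activity, since an enzyme may still reflect what it was incubated with. A difference between samples then has two possible sources.

In my case only the truncation gets an early exposure to ATP. Full-length Hrq1 responds strongly to that treatment, with a plateau of around 30% becoming around 70% on an unchanged fork. I can't say why, as the cause isn't known, but using monomers doesn't prevent it. My entire twofold difference could arise without the deletion doing anything, and I would have invented an inhibitory domain.

Mixing order has to be tested for each protein, which makes four conditions. Each construct will get five minutes at 37 °C with fork before an ATP start, and separately five minutes with ATP and magnesium before a fork start. All will end at 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. I'll fit amplitudes and rates, and consider inhibition only if the truncation outperforms full-length Hrq1 mixed in the same order.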